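Can a protein sit beside a labelling enzyme and go almost unmarked? In BioID, an enzyme tags its neighbours with biotin, yet some proteins stay faint even when fused to it, possibly for lack of exposed lysines. Detection takes both closeness and an ability to accept the tag, and any such double requirement can hide true positives.

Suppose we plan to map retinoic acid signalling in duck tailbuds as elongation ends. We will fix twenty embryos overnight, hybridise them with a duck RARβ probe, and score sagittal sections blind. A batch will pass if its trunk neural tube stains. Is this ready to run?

We have a double requirement too. Receiving retinoic acid corresponds to being near the enzyme, and switching on RARβ to accepting the tag, so we could call responding tissue silent. That happens in the late chick tailbud, where RARβ is weak but Crabp2 reveals activity, perhaps because its response elements differ. In duck, it is a suspicion to test.

Before starting, then, add a Crabp2 probe and test both genes in the tailbud, since the trunk cannot vouch for it. Borrow the chick conditions as a starting point: culture explants for 24 hours with vehicle or 5 µM RAR and RXR antagonists, and develop them together. Map with whichever target loses its tailbud staining when signalling is blocked.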